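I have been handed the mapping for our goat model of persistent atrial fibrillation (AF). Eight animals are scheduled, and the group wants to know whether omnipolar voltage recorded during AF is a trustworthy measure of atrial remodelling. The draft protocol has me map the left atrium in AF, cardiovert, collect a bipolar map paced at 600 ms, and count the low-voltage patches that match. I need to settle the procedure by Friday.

Atrial tissue can have normal voltage at slow rates and lose it at fast ones, so a patch that vanishes at 600 ms need not be artefact. I will add a 250 ms map, keeping the pacing site, catheter and settings unchanged and confirming 1:1 capture. Patches still low at 600 ms are fixed, those low only with fast pacing are functional, and those normal at both are unconfirmed. In patients I would expect most vanished patches to return. That may not hold in goats, so I will pilot the intervals and voltage cutoff and count the returns.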